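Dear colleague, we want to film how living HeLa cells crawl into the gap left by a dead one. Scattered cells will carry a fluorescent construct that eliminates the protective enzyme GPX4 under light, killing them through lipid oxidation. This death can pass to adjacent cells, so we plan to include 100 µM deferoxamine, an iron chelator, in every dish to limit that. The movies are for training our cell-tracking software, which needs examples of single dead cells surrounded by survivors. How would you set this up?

Use the deferoxamine as planned. In HeLa cultures with light-triggered GPX4 degradation, 100 µM inhibits the passage of death to neighbors while the triggered cells still die, which is the scene you want.

That behavior causes trouble when someone asks whether the triggered cells need iron to die. Their continued death suggests they don't, even though the membrane-permeable chelator 2,2′-bipyridyl protects them in the same system. Experience is not uniform across labs, so anyone asking that question should compare both chelators in their own cultures. Your movies are training material for software, and you will draw no conclusion about iron from them. You have no need for a second chelator.

Seed the construct-bearing cells sparsely enough that each is surrounded by ordinary cells. Photograph their fluorescence and save their positions first, since the tag is lost along with the enzyme. Add deferoxamine before illumination and keep it in the medium for the whole recording. Then switch on the light, film each position, and annotate the isolated deaths for your tracker.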